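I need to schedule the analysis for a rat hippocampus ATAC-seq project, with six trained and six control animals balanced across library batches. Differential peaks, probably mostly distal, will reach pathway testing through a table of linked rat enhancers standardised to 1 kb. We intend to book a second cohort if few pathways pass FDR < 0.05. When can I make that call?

Batch confounding would be the usual fear, but the balanced design answers it.

What bothers me is that the decision comes after a join to a reference that is unlikely to be complete. Such joins shed real observations, and the resulting weakness looks just like too small a sample.

Peaks absent from the rat table would be lost however many animals we added. I might book a cohort to cure an annotation problem. This loss of sensitivity is established for human peaks, and I suspect it here.

The call must wait until I've rebuilt the map. I'll use links where available, send all other distal peaks to the nearest start site, and revert to original enhancer widths, since 1 kb extension tends to hurt in human data. First on the schedule is checking on published rat factor peaks that these changes improve recovery of known functions. If so, the completed map decides the booking.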